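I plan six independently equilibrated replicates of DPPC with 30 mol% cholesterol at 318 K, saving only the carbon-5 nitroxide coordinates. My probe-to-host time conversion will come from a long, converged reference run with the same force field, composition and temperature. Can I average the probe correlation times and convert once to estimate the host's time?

Best answer. People will ask whether your replicates are independent, but separate equilibration covers that.

You are reading a host through a reporter, which goes wrong when conditions change and the two respond differently. In simulated fluid DPPC, adding cholesterol can slow this label about twofold while strongly ordering the host and scarcely altering its effective time. Even the speed-up predicted by a cone model with fixed diffusion goes missing. The cause is unknown and labs disagree, so anyone comparing compositions should check by fitting order and time separately.

That trouble requires a difference between calibration and use, and you have none. Whatever cholesterol does to your probe is already in the reference factor.

Go ahead. Fit each replicate's probe curve as you fitted the reference, average the six effective times, and divide by the reference ratio of probe time to host time. Report the estimate with its ordinary uncertainty.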